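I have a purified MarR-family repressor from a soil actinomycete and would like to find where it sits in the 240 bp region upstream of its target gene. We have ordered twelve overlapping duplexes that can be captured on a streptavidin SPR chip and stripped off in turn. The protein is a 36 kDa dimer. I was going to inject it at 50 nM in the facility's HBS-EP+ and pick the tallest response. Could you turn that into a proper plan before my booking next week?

The most important change is to the buffer. HBS-EP+ has no reductant, and even one cysteine per monomer can allow disulfides to join MarR dimers together. SPR reports mass, so oxidized protein may give tall responses on all twelve duplexes and conceal the operator.

1. Look for cysteines in your construct. Count those too distant to pair inside the dimer, because they can still reach another dimer. If there are none, you can omit the reductants below.
2. Prepare the protein with 1 mM TCEP. Too little survives dilution to protect it during the run.
3. From the first injection, run and dilute in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and **freshly added 1 mM DTT**.
4. Inject 10, 100 and 1,000 nM over every duplex and an unrelated control. Occupancy at concentration C is C/(C + KD), so 50 nM would leave most sites empty if the KD were a few hundred nanomolar.
5. Read the reference-subtracted response late in each injection. Calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, then %Rmax = 100 × response/Rmax. Values far over 100% suggest multimers or several sites.
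6. Shorten the positive duplexes and align them to locate the operator.

Should everything bind, test oxidation before trying less protein, more salt or competitor DNA. Pre-reduce an aliquot and repeat with fresh DTT, altering nothing else. If only a few positives remain, oxidation was the likely cause. Also compare reduced, untreated and peroxide-treated samples by nonreducing SDS-PAGE, looking for larger species that reduction removes. If reduction makes no difference, investigate electrostatic binding, aggregation and sticking to the chip.

The evidence for this problem is limited to one repressor, and multimers on the chip are an inference, so these checks will tell you whether it applies to yours.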